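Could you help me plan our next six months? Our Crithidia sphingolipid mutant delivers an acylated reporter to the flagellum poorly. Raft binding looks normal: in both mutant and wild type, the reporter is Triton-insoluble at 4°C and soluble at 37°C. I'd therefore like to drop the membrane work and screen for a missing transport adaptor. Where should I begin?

Begin by extracting at an intermediate temperature, because weakened membrane association remains possible. Loosely associated protein can still pellet at 4°C, while firmly associated protein dissolves at 37°C. Using wild type, find where the reporter barely starts to dissolve. Test either side of 20°C, since that figure is only thinly supported. Hold that temperature and a 10-minute extraction constant, then compare pellet/soluble ratios across three or more biological replicates with Welch's t-test. If the mutant's ratio drops, keep the membrane work, although lipids, anchoring proteins or acylation could each be responsible.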